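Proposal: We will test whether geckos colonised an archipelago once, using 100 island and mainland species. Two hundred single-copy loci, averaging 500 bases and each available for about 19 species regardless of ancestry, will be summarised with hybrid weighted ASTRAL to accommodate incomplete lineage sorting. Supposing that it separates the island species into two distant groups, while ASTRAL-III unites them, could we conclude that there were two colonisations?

Review: That inference would settle a disagreement by trusting the generally better method, on unusually incomplete data. General superiority is a poor tiebreaker where sparseness can overturn the ranking.

These loci lack 81% of species. Hybrid weighted ASTRAL has the advantage at 20–60% random absence, but limited evidence shows that ASTRAL-III can overtake it at 80%, for no established reason. The second colonisation might therefore be a reconstruction error, and the supposed result would leave the question open.

The authors should select methods by how many species are missing and how they are distributed. Clade-restricted loci would favour support-weighted ASTRID, but these scattered gaps call for Asteroid and unweighted ASTER alongside ASTRAL-III, which has its own weakness above 90% missing. Run all three on the original gene trees, and report island monophyly as unresolved if they conflict.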